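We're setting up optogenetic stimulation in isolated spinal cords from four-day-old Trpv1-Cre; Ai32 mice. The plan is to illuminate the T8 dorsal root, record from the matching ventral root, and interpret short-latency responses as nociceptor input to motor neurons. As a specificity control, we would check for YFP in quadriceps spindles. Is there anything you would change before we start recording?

Move your control to the segment you stimulate. In newborn mice, Trpv1-Cre marks a subset of proprioceptors that innervate back muscles and synapse on median motor column neurons. Your light could therefore drive proprioceptive input, even with unlabeled quadriceps spindles. In four-day-old pups from this cross, look for YFP in parvalbumin neurons at T6-T9, in erector spinae sensory endings, and in VGLUT1 boutons on ChAT-positive median column cells. Expect to find some. Wherever you do, describe the responses as input from the Trpv1 lineage, and don't assign them to nociceptors alone.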